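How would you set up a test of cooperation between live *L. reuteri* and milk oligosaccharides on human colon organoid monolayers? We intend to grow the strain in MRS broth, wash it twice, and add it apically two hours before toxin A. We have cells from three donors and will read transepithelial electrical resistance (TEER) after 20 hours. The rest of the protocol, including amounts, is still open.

MRS broth itself protects against this toxin, but your washes deal with carryover. The harder matter is dosing something that reproduces during the measurement. A sparse population leaves room for a nutrient to make a large difference, whereas a crowded one may arrive at the same final density regardless.

If you borrow a conventional inoculum of 10⁷ cfu/mL or more, the oligosaccharides may therefore seem to contribute nothing. With *L. rhamnosus* on T84 cells, joint protection peaks around 10⁵ and disappears above 10⁷, perhaps partly for this reason. The evidence is narrow, and your strain on organoid cells may peak elsewhere or never protect.

Run a pilot on one donor, built around 10⁵ cfu/mL and spanning 10³ to 10⁸ in tenfold steps. Challenge every dose, with and without oligosaccharides, using enough toxin to leave about 20% of baseline TEER in untreated wells. Test the oligosaccharides alone too. Choose the dose where the pair most outperforms its two separate effects added together, and confirm it before expanding. Don't shorten the pilot by screening on pH or unchallenged TEER: cultures near pH 5 can protect, and an overdose may show only under toxin.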